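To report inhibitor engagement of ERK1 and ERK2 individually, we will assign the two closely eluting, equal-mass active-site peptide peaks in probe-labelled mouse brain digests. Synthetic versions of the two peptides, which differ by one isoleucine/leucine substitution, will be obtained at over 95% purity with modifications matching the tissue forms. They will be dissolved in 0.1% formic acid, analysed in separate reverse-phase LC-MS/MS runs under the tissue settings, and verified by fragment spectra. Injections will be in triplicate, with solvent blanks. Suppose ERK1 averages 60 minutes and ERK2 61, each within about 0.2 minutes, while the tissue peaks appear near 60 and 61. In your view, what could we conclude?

Isoleucine and leucine have identical masses and are not distinguished by routine fragment spectra, so the assignment rests on retention time. Drift between separate runs could mislead if it approached the one-minute gap. However, triplicate injections hold each standard within about 0.2 minutes, well short of reversing the order. The tissue digest also shows the same positions and spacing within a single run, which drift would be very unlikely to reproduce by chance. With matching modifications and verified standards, you can assign the 60-minute peak to ERK1 and the 61-minute peak to ERK2, and integrate them separately to report engagement of each isoform.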